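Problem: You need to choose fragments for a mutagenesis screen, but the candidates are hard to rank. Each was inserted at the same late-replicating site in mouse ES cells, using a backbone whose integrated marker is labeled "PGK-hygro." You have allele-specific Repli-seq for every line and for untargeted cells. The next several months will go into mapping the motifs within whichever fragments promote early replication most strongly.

Possible cause: If that promoter is mouse PGK, the marker may be advancing the domain, making inert fragments look active and obscuring real differences.

Remedy: Sequence the promoter before choosing candidates. If it is mouse, remake the lines with human PGK, which seldom moves timing as long as its transcript is short. Include a polyA signal and direct it away from long genes. Behavior can vary by site, so add an empty-backbone line, and rank the fragments only after that line shows no advance over untargeted cells.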